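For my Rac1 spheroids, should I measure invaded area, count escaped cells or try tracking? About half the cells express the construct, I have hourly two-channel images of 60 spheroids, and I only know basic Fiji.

I'd count escaped cells, scoring each as construct-positive or negative, assuming one channel shows the construct and the other shows all cells. Invaded area lumps both populations together.

Choose one time point before the escaped cells become crowded, perhaps 24 hours. In Fiji, outline the core with the construct channel hidden, then use Enlarge (under Edit, Selection) to add about two cell diameters. Mark cells beyond that boundary with the Multi-point tool, then reveal the construct channel and classify them. Settle your rules on five spheroids before doing all 60.

Use reporter-only spheroids of matched size and transfection efficiency as your baseline, running them alongside a repeat if you have none. Rac1 cells may bring negative neighbors along or prompt them to leave, so using those neighbors as the control could hide or even reverse an effect. Compare total escaped cells per spheroid first, then positives with control positives and negatives with control negatives. Summarize these differences by independent experiment. Also check the positive fraction in the outer rim at the start, since expressing cells may sort to the surface.

Area is the better choice if cells invade as sheets. Threshold the outline and divide by its starting area. If you see strands, score which cell type leads each one.

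Save tracking for questions about speed or persistence. Hourly frames make identities uncertain, so use Manual Tracking on well-separated cells in about ten spheroids.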